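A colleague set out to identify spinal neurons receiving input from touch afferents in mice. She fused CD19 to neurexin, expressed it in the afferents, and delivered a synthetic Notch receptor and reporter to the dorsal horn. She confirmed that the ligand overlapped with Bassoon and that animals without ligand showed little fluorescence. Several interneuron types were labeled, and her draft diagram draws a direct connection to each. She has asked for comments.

The diagram is premature. Her control shows that labeling requires ligand, but neither it nor Bassoon overlap shows that labeling requires a synapse. In flies, neurexin fusions mark non-partners despite presynaptic enrichment, probably through ligand remaining on axon shafts.

She should first find a cell type that lies among these axons but is independently known to receive no synapses from them. She should confirm that it expresses the receptor, identify it with a membrane reporter, and count its labeled cells with and without the donor driver. Any ligand that raises this count above background should be dropped.

Synaptobrevin and syndecan fusions, paired with a neuroligin-tailed receptor, belong in the same test because they can trace selectively in fly glomeruli. Reports across labs are mixed, and mice need their own check.

She should then verify that known partners appear, retest specificity whenever the dose changes, and report how consistently each type is labeled. New connections should remain dashed lines until electron microscopy or paired recordings establish them.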